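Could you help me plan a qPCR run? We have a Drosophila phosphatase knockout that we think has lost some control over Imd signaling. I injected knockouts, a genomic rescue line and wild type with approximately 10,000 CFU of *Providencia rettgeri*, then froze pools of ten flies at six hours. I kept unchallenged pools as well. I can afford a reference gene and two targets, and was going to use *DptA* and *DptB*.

Measuring the two Diptericins is conventional, but both can give a complete false negative six hours into an infection this strong. I would spend your budget as follows.

First, make *Attacin D* (*AttD*) the deciding target. Imd alone drives it in your infection, and removing an inhibitor can push it beyond the wild-type response.

Second, give the other slot to *Defensin*. A rise in both targets would fit broad restraint of the pathway. A rise confined to *AttD* would hint that your phosphatase restrains only Relish-driven transcription, an effect that Toll's contribution to *Defensin* can obscure.

Third, express all groups, including unchallenged pools, as 2^(−ΔΔCt) relative to infected wild type. Your rescue should reverse any increase, which matters because background mutations can affect individual peptide genes.

Fourth, borrow a *pirk* mutant and see whether it overshoots for *AttD* in your hands. Reports from different labs disagree, and without that overshoot a negative is weak evidence.

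Finally, reassess these targets if you change the stimulus, since their reliance on Toll can change too. Favor those that lose induction without *Relish* but retain it without *spätzle*.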